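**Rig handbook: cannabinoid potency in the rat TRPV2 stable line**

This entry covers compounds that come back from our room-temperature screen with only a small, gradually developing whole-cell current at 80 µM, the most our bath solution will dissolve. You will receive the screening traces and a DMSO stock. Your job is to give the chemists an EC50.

1. Ramp the patched cell once to about 60 °C at 5 °C/s without agonist. This sensitizes the channels and enlarges later responses.
2. Cool only to 42 °C and stay there. At room temperature, even sensitized channels may respond too slowly to settle.
3. Record a baseline for subtraction, because warmth can change the standing current.
4. Increase the concentration only after each plateau, since early readings underestimate the response.
5. Confirm those plateaus for every new compound, because this recipe has had little validation. Label the EC50 as apparent for heat-primed channels at 42 °C.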